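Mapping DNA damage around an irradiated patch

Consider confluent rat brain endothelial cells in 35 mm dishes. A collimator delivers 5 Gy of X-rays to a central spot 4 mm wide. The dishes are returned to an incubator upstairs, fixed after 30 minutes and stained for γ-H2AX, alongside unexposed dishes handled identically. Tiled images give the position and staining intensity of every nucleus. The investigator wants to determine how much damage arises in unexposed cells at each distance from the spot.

The trip upstairs is the first thing to change. Although mixing might seem to help a signal travel, it can reduce damage millimetres away. Cells appear to regenerate the signal through ATP release, IP3 and calcium, using hemichannels and gap junctions, so diffusion does not set its reach. Movement probably dilutes the messengers in the unstirred layer over the cells. Shams have no such signal to lose and cannot correct the shortfall.

1. Add any drugs before exposure. Keep dishes warm and motionless from irradiation to fixation, without replacing the medium.
2. Where carrying is unavoidable, compare carried and stationary dishes at one fixation time, each with its own shams. Otherwise, describe carried results as probable underestimates.
3. Place radiosensitive film under the dish and set the border at two thirds of maximum intensity. Verify that a dose at the film's detection limit produces no response.
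4. For each distance bin, calculate excess = (100 × positive nuclei / total nuclei) − sham percentage. Expect modest scores, from a few percent to about a tenth of nuclei. Validate low-magnification scoring against high-magnification foci measurements.
5. Over a band chosen beforehand, such as 1.5–3 mm, calculate bias = stationary excess − carried excess. Normalise to the border to compare shapes, but keep the absolute values.
6. Vary time and dose. Damage may peak after several hours and need not rise with dose.
7. Probe the relay with hemichannel or purinergic blockers. Because drugs in the medium also reach irradiated cells, isolate bystander signalling by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors locally outside the field, with vehicle controls.

Evidence for the movement effect is narrow, and dilution is an inference. No general correction factor exists, so measure the bias in your own system. It may not apply to sparse cultures, other cell types, later times or medium transfer.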